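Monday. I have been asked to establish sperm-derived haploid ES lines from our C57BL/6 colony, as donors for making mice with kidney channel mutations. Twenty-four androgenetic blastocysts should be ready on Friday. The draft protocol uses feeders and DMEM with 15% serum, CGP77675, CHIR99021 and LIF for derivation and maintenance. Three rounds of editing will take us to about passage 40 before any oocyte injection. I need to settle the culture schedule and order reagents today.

These cells must still carry paternal H19 and IG-DMR methylation at passage 40. The draft would look fine early on, but that methylation gradually fades in serum even with these inhibitors. I cannot simply omit serum on Friday, because outgrowths started without it fail to passage.

So serum is what I will change. Feeders, 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin stay throughout. I will plate zona-free blastocysts in DMEM with 15% fetal bovine serum, nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol. After one or two passages, everything moves permanently to 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. That medium goes on today's order.

I will sort haploids regularly and bisulfite sequence both regions early, late and after each editing round. Sibling clones can differ, so only those highly methylated at both get injected.

The supporting evidence covers few lines, and serum is the likely rather than proven culprit. My late-passage assays will show whether the schedule holds for us.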